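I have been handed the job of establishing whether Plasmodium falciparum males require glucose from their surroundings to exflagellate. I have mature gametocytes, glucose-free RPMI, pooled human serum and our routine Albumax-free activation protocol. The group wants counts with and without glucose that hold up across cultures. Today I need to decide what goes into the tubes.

Most people would first drop the serum, since 10% supplies about 500 µM glucose. But that makes exflagellation erratic even with glucose, so I would lose my dependable positive control.

I will keep 0.1% serum in every wash and activation medium. That leaves around 5 µM glucose, far beneath the roughly 100 µM needed for half-maximal activity.

This level has had little testing across strains, so I will titrate our pool in at least three cultures, looking for consistently full exflagellation with glucose and none without.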